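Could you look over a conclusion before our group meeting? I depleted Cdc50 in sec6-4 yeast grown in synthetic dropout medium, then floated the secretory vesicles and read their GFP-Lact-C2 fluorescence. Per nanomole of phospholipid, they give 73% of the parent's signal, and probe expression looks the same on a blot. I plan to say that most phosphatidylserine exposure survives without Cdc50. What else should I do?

Saying that most exposure survives could turn a nearly complete loss into a mild one. With synthetic medium, vesicles containing no phosphatidylserine can be about two-thirds as bright as normal. That would put your mutant near 20% exposure.

The evidence for that figure is limited, so measure yours. Grow sec6-4 cho1Δ with the same probe beside both strains, adding 1 mM ethanolamine to the dropout medium throughout. Subtract its fluorescence per phospholipid from both readings, then divide mutant by parent. Repeat independently, and check whether your mutant exceeds cho1Δ at all.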